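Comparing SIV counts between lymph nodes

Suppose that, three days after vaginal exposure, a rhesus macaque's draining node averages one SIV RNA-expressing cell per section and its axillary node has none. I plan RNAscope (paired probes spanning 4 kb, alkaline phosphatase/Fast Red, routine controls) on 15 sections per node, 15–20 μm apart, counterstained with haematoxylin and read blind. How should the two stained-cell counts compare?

At one expressing cell per section, 15 sections of draining node should contain about 15 such cells, while the axillary sections contain none. Spacing of 15–20 μm exceeds a typical lymphocyte's diameter, so counting the same cell twice should be uncommon.

With so few targets, nonspecific staining deserves consideration. One false cell per section would turn 15 versus zero into about 30 versus 15. RNAscope, however, builds its amplification structure only where two probes bind side by side, so isolated mismatched probes produce little signal. A productively infected cell also contains many transcripts, each offering numerous binding sites across 4 kb, and appears densely dotted or filled with red. Mimicking that would require many spurious events in one cell. Occasional stray dots are plausible, but false cells at anything near one per section are unlikely. Endogenous alkaline phosphatase or sticking of amplification reagents would also show in the routine negative control.

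The draining node should therefore yield about 15 stained cells in total, roughly 8–23 with Poisson sampling and somewhat more variable if the cells cluster. Around a third of its sections may be blank. The axillary node should yield zero or very nearly zero, so the stained-cell counts should reflect the real difference between the nodes.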